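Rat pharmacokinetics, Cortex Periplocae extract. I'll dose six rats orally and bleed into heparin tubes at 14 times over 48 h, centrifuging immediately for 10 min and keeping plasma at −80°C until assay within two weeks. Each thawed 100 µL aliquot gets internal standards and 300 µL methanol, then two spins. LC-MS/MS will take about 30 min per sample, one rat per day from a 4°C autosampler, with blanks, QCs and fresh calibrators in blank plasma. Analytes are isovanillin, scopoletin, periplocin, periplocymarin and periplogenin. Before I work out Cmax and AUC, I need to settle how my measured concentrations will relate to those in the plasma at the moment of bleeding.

Freezing plasma and precipitating it with methanol is a routine built around stable small-molecule drugs. It assumes that the analyte survives briefly in active plasma, is released from protein, and is not regenerated from metabolites. Fresh calibrators would not reveal losses during storage, so it is worth asking whether your five compounds behave that way.

Rat plasma is rich in esterases, which heparin does not inhibit, but none of your analytes is a simple labile ester. Scopoletin's coumarin ring and the cardenolide lactones are conjugated and fairly resistant near neutral pH. The glycosides are vulnerable to acid and gut microbial enzymes, whereas plasma has little activity against them and your extraction adds no acid. Isovanillin is the least certain, because aldehydes can oxidise or bind protein amines. However, it is a relatively unreactive aromatic aldehyde, the enzymes that oxidise it are mainly intracellular, and you remove the cells promptly. Reversible binding should be similar in your calibrators.

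For degradation to matter, you would need losses beyond roughly 15%. Two weeks at −80°C and one thaw are unlikely to cause that. Each rat's samples take seven hours to run, perhaps twelve to fifteen with standards and QCs, but by then they are largely free of protein, in about 75% methanol at 4°C, with calibrators waiting alongside them.

The opposite error would be release of scopoletin or isovanillin from conjugates. Their phenolic glucuronides and sulfates are much more stable than acyl glucuronides, so appreciable conversion under these conditions is also unlikely.

I would expect your measurements to match the plasma concentrations at bleeding within ordinary assay error, roughly 15%, or 20% near the quantification limit. They represent each unconjugated compound, both protein-bound and unbound. Thaw on ice, document stability with the usual stored QCs, and calculate Cmax and AUC without a correction.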